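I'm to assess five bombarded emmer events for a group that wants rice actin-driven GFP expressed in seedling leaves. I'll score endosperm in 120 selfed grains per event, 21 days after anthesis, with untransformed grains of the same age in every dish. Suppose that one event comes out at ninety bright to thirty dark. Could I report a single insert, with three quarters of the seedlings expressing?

Background glow is the first thing anyone would query, but the untransformed grains will show me how much to discount.

What bothers me more is that my evidence would come from one tissue and my claim would be about another. A gene can be handed to two cell lineages and be active in only one. Counting more of the first would sharpen the ratio without testing the second at all.

Here I'd be letting endosperm speak for leaves, and in bombarded emmer it is known to be too optimistic. Expressing seedlings run about a tenth below positive endosperms overall, and are wholly absent in a few events, constitutive promoter or not. Silencing could explain it, as could dosage, but neither has been shown to. Even a perfect 3:1 leaves this open, so I might recommend a line whose leaves are all dark. "Single insert" would overreach too, since several linked copies can segregate as one.

All I could report is that the event is consistent with one locus expressing in endosperm. To say more, I need paired scores for each of the five events. I'll lift out the embryos as I score the grains, dark ones included, and germinate them in order for a few days. Each grain then goes down as both positive, endosperm only, seedling only, or neither. I'll test the seedlings separately against 1:1, 3:1 and 15:1, rejecting at chi-square above 3.84 and accepting that none may fit. My report will give each event's fraction of bright endosperms that produced bright seedlings, and I'll recommend lines on what their leaves show.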